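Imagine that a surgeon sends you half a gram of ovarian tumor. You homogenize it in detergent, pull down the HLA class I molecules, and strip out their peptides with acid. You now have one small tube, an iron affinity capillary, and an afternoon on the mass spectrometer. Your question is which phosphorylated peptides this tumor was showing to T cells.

You will want to reach for C18, but polar peptides can slip through it, while detergents and polymers stay with your sample and smother the signal. Choose a hydrophilic interaction tip, called HILIC. Bind and wash at 90% acetonitrile with 20 mM ammonium formate, pH 3, then release at 50% with 0.2% acetic acid. Beforehand, use nuclease and magnesium to destroy DNA that could clog the capillary. Afterward, dry and esterify in methanolic HCl twice, for just 15 minutes each. The evidence is still thin, so test both tips when you have spare material.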